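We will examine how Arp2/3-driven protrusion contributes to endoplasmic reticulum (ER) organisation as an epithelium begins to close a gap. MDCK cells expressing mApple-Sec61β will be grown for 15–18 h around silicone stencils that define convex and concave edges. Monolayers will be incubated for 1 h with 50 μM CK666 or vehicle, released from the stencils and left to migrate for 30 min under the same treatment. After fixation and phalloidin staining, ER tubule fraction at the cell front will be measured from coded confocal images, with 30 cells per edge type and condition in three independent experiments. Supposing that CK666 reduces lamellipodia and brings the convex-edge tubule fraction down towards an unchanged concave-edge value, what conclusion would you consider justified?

Let's imagine that we published this and were wrong, even though the vehicle, phalloidin staining and coded images all looked fine. Where could we have slipped?

One place is the bath. CK666 reaches every cell, so it might shift ER towards sheets everywhere, and we would mistake that for an edge response. But a general shift should also lower the concave value, which stays put. To rescue that explanation, we would need concave cells to be at a floor, with almost no tubules left to lose. We can check that in our data, but cell fronts normally contain a mixture of tubules and sheets. A selective fall just where lamellipodia are lost is much more simply explained by the loss of protrusion.

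The step our controls see least well is turning an image into a tubule fraction. A thin lamella spreads tubules out, whereas a thicker, unspread front can crowd them until they look like sheets, and coding the images cannot prevent that. To explain the whole result, though, crowding would have to conceal essentially all the missing tubules. Peripheral tubules are commonly spaced around a micrometre apart, against a lateral resolution of roughly a quarter of that, so they would have to pack several times closer. Some inflation of the effect is plausible, but a wholly false effect is less likely. We can inspect single optical sections and keep the depth of the measured front consistent.

So we would conclude that Arp2/3 activity is needed for the full enrichment of ER tubules at convex edges during early migration, most likely through lamellipodial protrusion, while concave-edge ER organisation is largely independent of it. The direct support is the interaction between treatment and edge type. We would leave open whether protrusion acts through mechanical force, extra space or microtubules carrying ER forward.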